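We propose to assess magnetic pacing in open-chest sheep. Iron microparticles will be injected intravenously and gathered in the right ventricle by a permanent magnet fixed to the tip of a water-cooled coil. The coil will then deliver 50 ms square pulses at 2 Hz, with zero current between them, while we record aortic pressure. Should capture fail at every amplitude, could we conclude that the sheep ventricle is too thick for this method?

Reviewer's comment. In this design, switching off the current does not switch off the force. Where free material stimulates by colliding with a surface, a standing attraction can keep it packed there. Stronger pulses then add compression without restoring the movement that made it effective.

The permanent magnet supplies just such an attraction. In rats, a modest holding field from a coil preserves the particle deposit while almost eliminating capture, probably because the deposit cannot slacken and strike again. That is grounds for suspecting the same with a fixed magnet in sheep. A negative result could thus be charged to wall thickness when the instrument was responsible, and an amplitude series would not separate the two.

Please arrange for the field itself to disappear for most of each cycle, accepting the resulting washout, which may matter less in a large heart. Replace the permanent magnet with a low-coercivity core, and collect with steady current during injection and for 30–60 seconds afterward. Follow each 50 ms pulse with 450 ms off, and confirm the fall in field with a Hall probe. If you prefer to try the present design first, make the magnet removable, and repeat any failed run without it, and without reinjecting, before drawing conclusions about sheep.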